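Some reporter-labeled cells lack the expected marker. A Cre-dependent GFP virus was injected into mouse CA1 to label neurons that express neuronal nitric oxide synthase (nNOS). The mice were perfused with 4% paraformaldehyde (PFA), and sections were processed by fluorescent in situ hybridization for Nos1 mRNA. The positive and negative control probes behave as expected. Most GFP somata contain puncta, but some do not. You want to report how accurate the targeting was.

These puncta form when probes pair with Nos1 transcripts and the bound probes are made fluorescent. That matters when deciding whether to trust a negative cell.

When nNOS is detected with an antibody, 4% PFA can hide the protein, probably by masking epitopes. Correctly targeted cells then look negative, and the remedy is brief fixation in 1% PFA. Your assay detects RNA, so it does not depend on access to an nNOS epitope. Fixation in 4% PFA is standard for hybridization, and your controls show that it worked. Keep the protocol and count as usual.

Set the positivity threshold from the negative control probe. Outline the GFP somata without viewing the Nos1 channel, then count the puncta within each outline. For each mouse, calculate 100 × Nos1-positive GFP somata / all GFP somata. Report this as transcript overlap, with the threshold and fixation stated. Treat cells below threshold as having no detectable transcript, and examine injected Cre-negative mice to see whether the virus expresses without recombination.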